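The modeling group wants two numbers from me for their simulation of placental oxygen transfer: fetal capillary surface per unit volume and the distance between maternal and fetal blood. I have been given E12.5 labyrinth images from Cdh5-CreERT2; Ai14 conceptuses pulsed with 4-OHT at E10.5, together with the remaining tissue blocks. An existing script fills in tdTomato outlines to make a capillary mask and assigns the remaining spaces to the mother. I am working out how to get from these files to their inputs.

Running that script unchanged would inflate capillary surface and put some maternal blood into the fetal circulation. This pulse labels sinusoidal trophoblast giant cells and syncytiotrophoblast layer I (SynT-I), in addition to endothelium and about 70% of hematopoietic progenitors. Both kinds of blood space can therefore have red outlines, and my distances would connect the wrong lumens. Assigning those lumens correctly matters more than any threshold adjustment.

1. I will cut systematically sampled, randomly oriented sections and stain MCT1 and MCT4 alongside tdTomato and nuclei. Adjacent sections will get Endomucin. I need both transporters, because MCT4 marks the unlabeled SynT-II and by itself would make trophoblast seem free of reporter.
2. I will resolve the barrier on the confocal. Starting from maternal blood, I expect red giant cells with large nuclei, red MCT1-positive SynT-I, a reporter-negative MCT4 band, and mostly red endothelium.
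3. With the red channel hidden, I will classify the lumens. Fetal ones have an Endomucin-positive lining and lie on the MCT4 side of the barrier. Maternal ones lie on the MCT1 side. I will flag any that remain ambiguous.
4. I will restore the red channel and calculate each layer's labeled fraction as reporter-positive, marker-positive length divided by total marker-positive length. The evidence behind my expectations is slim, so I want to see what happened in our material.
5. I will estimate surface density as 4/π times fetal capillary boundary length divided by sampled labyrinth area. I will measure barrier distances only between verified maternal and fetal lumens, and tell the modelers that oblique cuts lengthen these apparent distances.
6. I will summarize by placenta and ask them to run the simulation with ambiguous spaces assigned each way.

I cannot rescue the old masks with a standard correction factor, because neither the completeness of trophoblast labeling nor the size of the vascular overestimate is known. The inputs have to come from the newly classified spaces.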